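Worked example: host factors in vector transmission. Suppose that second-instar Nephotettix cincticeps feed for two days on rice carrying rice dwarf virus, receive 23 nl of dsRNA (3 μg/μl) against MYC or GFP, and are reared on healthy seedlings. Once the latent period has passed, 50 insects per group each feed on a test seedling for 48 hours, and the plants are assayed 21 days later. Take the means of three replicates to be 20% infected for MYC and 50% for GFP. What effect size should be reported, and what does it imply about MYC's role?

Let's begin with what a positive seedling records: an insect acquired virus, supported its spread to the salivary glands, and fed well enough to deliver it. Both groups acquired virus before injection, so initial uptake should match. GFP dsRNA then controls for wounding and for loading the RNAi machinery. If MYC knockdown did nothing, we would expect about 25 infected plants out of 50 in both groups, whereas we have 10 against 25.

Could poor health give us the same signal? MYC regulates growth, and we are silencing it in nymphs, so that is a fair concern. Deaths during the latent period do not count as failed transmissions, however, because we test 50 living insects afterwards. For death or failure to feed on the test plant to explain everything, an extra 60% of would-be transmitters would have to drop out. That is a severe and conspicuous defect in insects that have just lived on rice through the whole latent period. Reduced feeding could contribute, but 48 hours is a generous inoculation window. Recording survival, size and honeydew output would let us check it.

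A subtler possibility is that MYC-depleted cells make less protein and therefore less virus. This is plausible, but it would still be a way in which MYC supports transmission. It limits our claim about mechanism without changing the measured effect.

We should report a fall of 30 percentage points, which is a risk ratio of 0.40, or a 60% relative reduction. Given confirmed knockdown, we conclude that MYC promotes efficient transmission at some stage after acquisition. We have not shown that it is essential or that it acts on the virus specifically. Viral loads in bodies and salivary glands, alongside the fitness measurements, would help locate the affected step.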